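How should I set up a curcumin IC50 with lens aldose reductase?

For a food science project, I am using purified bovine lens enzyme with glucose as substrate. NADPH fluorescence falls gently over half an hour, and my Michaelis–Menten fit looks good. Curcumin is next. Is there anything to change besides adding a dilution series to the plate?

**Best answer:** Change what you detect, and measure sorbitol by LC-MS. Curcumin absorbs light where NADPH emits, and inhibition makes your gentle slope gentler still. A no-enzyme blank may then fall faster than its reaction, which your Michaelis–Menten fit could never have revealed. You would calculate negative activity, and NADPH standards containing curcumin would just multiply it by a different positive number.

Check that sorbitol is the only product and choose a time when it is still accumulating linearly. With glucose a little under Km, run each dose in triplicate, including solvent controls and curcumin blanks lacking enzyme. Stop with cold acetonitrile, add isotope-labelled sorbitol and spin. Use a column that separates sorbitol from glucose, calibrate with authentic sorbitol, and confirm the blanks have none.

Your rate is sorbitol concentration divided by time. Fit percent remaining activity to 100/[1 + ([I]/IC50)^h], where h is the Hill slope.

I'm reasoning from a related enzyme with another inhibitor, so read fluorescence before stopping those wells. It may be adequate if inhibited slopes stay clearly above matched blanks.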